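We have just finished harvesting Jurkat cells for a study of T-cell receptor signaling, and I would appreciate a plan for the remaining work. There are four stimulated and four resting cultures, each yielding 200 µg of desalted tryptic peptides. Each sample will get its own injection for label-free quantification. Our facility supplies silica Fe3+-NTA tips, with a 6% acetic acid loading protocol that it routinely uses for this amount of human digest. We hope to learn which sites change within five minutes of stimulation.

The facility's protocol fits your experiment. I would reconsider its loading buffer for peptides that had been labeled with TMT before enrichment, because those can be lost to the flow-through in 6% acetic acid and are better loaded in 0.5%. Your quantification is label-free, so that concern does not arise. You can use the established buffer and input.

1. Assign the eight samples a processing order that mixes stimulated and resting cultures. Handle them in a single session if possible, alongside the facility's normal quality control digest.
2. Take one charged tip per sample, all from the same preparation, and equilibrate with the 6% acetic acid buffer.
3. Redissolve each 200 µg sample in that solution, spin out any particles, and pass it through its tip at the specified speed.
4. Carry out the facility's washes and elution without alteration, keeping the timing alike throughout.
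5. Desalt and dry the eluates, then reconstitute them in equal volumes of injection solvent.
6. Run the quality control first. If it meets the facility's normal criteria, inject your samples in randomized order with one gradient and acquisition method.
7. Search with variable phosphorylation on serine, threonine and tyrosine. Control the identification false discovery rate at 1% and filter for confident site localization.
8. Log-transform and normalize the intensities, then compare the groups with a correction for multiple testing. Inspect sites seen in only one group separately, since a missing value does not prove absence.

Consistency matters most here, because every culture has its own enrichment and its own injection. Mixing the order keeps handling differences and instrument drift from looking like a stimulation effect. You can start as soon as the tips are ready.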